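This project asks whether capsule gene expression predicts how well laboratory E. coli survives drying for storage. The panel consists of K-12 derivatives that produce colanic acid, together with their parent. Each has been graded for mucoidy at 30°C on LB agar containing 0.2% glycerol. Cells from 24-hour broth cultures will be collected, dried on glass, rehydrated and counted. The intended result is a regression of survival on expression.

A regression on the mucoidy grades could place the strongest expressers at the bottom of the scale. Those grades can chiefly reflect released polymer, while a strain with anchored capsule looks modest. Routine collection could add a second error by discarding anchored cells that fail to pellet. We will therefore establish the predictor and the recovery of cells before fitting anything.

1. **Cultures.** We will use the plate medium without agar at 30°C, sampling during exponential growth and at 24 hours.
2. **Recovery.** We will centrifuge 1 ml at 3,300 × g for 10 minutes and record mid-depth turbidity over starting turbidity. Viscosity will be excluded if resistance persists after dilution and added wild-type cells pellet normally. If any strain resists, whole culture will be used for all RNA extraction and drying.
3. **Predictor.** RT-qPCR values for *wza* will be normalized to 16S rRNA and then the parent. We will measure *rprA* to corroborate Rcs activation.
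4. **Total polymer.** Whole culture will be boiled for 15 minutes, clarified, digested to remove nucleic acids and protein, and dialyzed. Fucose will be read against standards near 400 nm by the sulfuric acid and cysteine reaction.
5. **Shed fraction.** An unboiled portion will be spun at 15,000 × g for 30 minutes. Its clear top zone will be processed likewise, unfiltered, and its fucose divided by the total.
6. **Controls.** We will verify that deleting *wcaJ* removes both mucoidy and pelleting resistance.
7. **Model.** Log surviving fraction, based on counts immediately before and after drying, will be regressed on log *wza* expression at 24 hours. Total polymer and shed fraction will be examined separately.

Evidence connecting appearance with anchoring is sparse, so we will assume no direction between grade and expression. Strains lacking transcript data will have expression recorded as undetermined.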